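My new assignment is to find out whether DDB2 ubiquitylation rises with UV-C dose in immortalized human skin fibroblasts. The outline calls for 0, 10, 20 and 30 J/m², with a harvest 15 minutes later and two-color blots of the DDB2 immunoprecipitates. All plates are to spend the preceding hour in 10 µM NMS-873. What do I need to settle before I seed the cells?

The hour in NMS-873 matters most. It is tempting to think that blocking p97 can only leave me more conjugates, but this treatment strongly cuts UV-driven DDB2 ubiquitylation in human cultures. A drained pool of free ubiquitin is the likely reason. Treating every plate alike won't protect me, because a muted response at every dose could pass for a lack of dose dependence.

Could I swap in MG132? No, preincubating with that suppresses the response as well. My default will be inhibitor-free cells, with 1% SDS lysis and Benzonase digestion ahead of the pull-down.

Not every lab sees the same thing with these drugs, so the outline's version gets one check in our fibroblasts. I'll use 0 and 30 J/m², each with DMSO and with NMS-873. I'll divide the ubiquitin channel by the DDB2 channel and call the zero-dose DMSO ratio 1.

If the step from 0 to 30 is as big or bigger with the drug, I may keep it. If the step is smaller, I'll strike the preincubation from the outline and run the full series without it.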